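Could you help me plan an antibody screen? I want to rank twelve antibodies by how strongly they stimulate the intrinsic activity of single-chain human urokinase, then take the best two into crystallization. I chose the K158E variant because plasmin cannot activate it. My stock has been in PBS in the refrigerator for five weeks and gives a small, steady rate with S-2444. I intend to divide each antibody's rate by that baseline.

Establish the baseline again with a new batch. K158E can still be cut after residue 158, apparently by urokinase itself, and a month of refrigeration can raise its activity severalfold. You could end up ranking effects on two-chain enzyme.

As soon as purification and dialysis are finished, put the protein in PBS, pH 7.4, with 10 mM benzamidine. Each screening day, concentrate one aliquot while it is inhibited, then remove the benzamidine by size exclusion, since carryover lowers rates. Assay immediately with and without antibody, using 100 nM protein and 50 µM S-2444 at 37 °C. Include antibody-only blanks and a two-chain standard, and discard leftovers.

The column cannot remove two-chain enzyme, so run reducing and nonreducing gels each session. Bands appearing near 36 and 24 kDa on reduction indicate activation.

If the new baseline matches the blank, report an upper limit and rank by absolute rate increase, because ratios would be meaningless. Evidence for mutant activation is limited and month-long protection is unproven, so track the baseline and replace the batch if it climbs.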